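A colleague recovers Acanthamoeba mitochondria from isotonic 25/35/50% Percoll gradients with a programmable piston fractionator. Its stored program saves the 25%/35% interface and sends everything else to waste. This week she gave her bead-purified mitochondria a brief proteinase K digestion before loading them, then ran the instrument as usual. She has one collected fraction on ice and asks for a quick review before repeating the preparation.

The program may have discarded most of her mitochondria. Brief digestion can move them, still intact, down to the 35%/50% interface, probably by releasing buoyant membrane fragments from other organelles. Losing beads would not lift them, since untreated mitochondria reach the same interface with or without beads. She should run digested and undigested portions side by side, program the instrument to save both interfaces separately, and assay each for mitochondrial markers, contaminants and membrane integrity. The shift is known from only one strain, so those paired tubes should set her new collection window.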